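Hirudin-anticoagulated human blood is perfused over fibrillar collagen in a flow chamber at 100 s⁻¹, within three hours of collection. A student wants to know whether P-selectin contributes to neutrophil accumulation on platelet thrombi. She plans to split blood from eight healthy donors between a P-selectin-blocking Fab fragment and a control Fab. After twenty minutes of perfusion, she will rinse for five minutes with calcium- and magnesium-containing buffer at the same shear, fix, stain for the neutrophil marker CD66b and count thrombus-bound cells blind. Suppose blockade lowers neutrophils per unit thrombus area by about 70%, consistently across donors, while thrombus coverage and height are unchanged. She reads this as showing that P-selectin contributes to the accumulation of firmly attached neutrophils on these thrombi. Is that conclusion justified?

The first thing that could mislead her is a Fab that changes the thrombi, leaving neutrophils less surface to bind or different local flow. Coverage and height are unchanged, however, and counts are normalised to thrombus area. Fab fragments also avoid Fc receptor engagement and cross-linking, while the control Fab and split samples account for added protein and donor differences.

Next is whether the conditions allow normal adhesion. Hirudin inhibits thrombin without removing the divalent cations that selectins and integrins need, and collagen can activate platelets to expose P-selectin without thrombin. The rinse retains those cations, so it should not artificially release bound cells. Five minutes at the same shear should clear free and briefly tethered cells, making those that remain firmly attached in a reasonable operational sense. CD66b also marks eosinophils, but they are too scarce in healthy blood to plausibly explain a consistent 70% fall.

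That leaves the step at which P-selectin acts. Blockade might prevent initial capture, weaken the signals that activate neutrophil integrins, or reduce platelet-neutrophil complexes that form in the flowing blood and then lodge on thrombi. An endpoint count cannot separate these, which would matter if she claimed that P-selectin itself holds the cells firmly in place. She claims only that it contributes to their accumulation, and that is true under each of these routes. Nor does the remaining 30% conflict with a contribution.

So yes, that result would justify her conclusion for these thrombi at this shear, and she should go ahead as planned.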